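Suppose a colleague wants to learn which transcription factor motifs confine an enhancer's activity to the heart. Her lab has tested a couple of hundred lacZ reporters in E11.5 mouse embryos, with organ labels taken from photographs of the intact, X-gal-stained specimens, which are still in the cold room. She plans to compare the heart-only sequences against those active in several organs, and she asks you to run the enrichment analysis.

Your answer will depend on whether "heart-only" is true. Some of those enhancers may also work in liver, which would put them on the wrong side of her comparison. You might then present a blood-cell motif as a signature of cardiac specificity.

Keeping only the clearest photographs won't protect you. Liver stain can be missed there too, probably because you are looking at a reddish organ pressed beneath a blue heart. Nobody knows the general miss rate, so you cannot simply correct for it.

So go to the cold room. Pull the heart-positive enhancers, beginning with those also accessible in fetal liver. Have the embryos embedded through ethanol and paraffin:alcohol mixtures with no xylene, or you may dissolve your evidence. Cut both organs at five micrometres, check that the heart kept its colour, and look for blue liver cells on at least two sections against a nontransgenic control. Require three independent embryos for random insertions, or two for targeted ones.

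Move confirmed cases into the multi-organ group, mark uncut liver negatives as unresolved, and then count your motifs.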